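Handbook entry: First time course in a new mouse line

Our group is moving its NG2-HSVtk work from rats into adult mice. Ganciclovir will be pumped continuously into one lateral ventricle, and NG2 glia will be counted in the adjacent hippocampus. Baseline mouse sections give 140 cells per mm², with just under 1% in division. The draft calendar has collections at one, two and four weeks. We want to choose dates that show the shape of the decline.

1. Move the first collections to about 12, 24 and 48 hours, keeping one at a week. Weekly sampling could miss the entire fall. Dying NG2 glia prompt their neighbors to divide, which probably makes those cells drug-sensitive too, so baseline division greatly understates the killing.

2. Record the daily micrograms as mg/ml × μl/h × 24. The high rat dose is 240 μg daily, but a suitable mouse dose needs its own pilot.

3. Prepare for almost total loss. In rats, that dose removes roughly 85% in one day and over 99% in two. Equivalent kinetics would take your 140 cells per mm² to about 20, then about one or fewer.

4. Treat this forecast as provisional. Results are mixed across laboratories, and mice may differ. Test it by counting NG2/Olig2 double-positive cells per hemisphere, with BrdU given during infusion to reveal recruitment.

5. Include drug-treated wild types and a neuronal stain, because you need to distinguish direct drug toxicity from damage that follows ablation.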